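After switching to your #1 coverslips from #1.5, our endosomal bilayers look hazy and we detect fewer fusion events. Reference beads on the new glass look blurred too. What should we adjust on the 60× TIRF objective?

Adjust the correction collar. A #1 coverslip is about 0.15 mm thick, against 0.17 mm for #1.5, and the resulting spherical aberration would blur both beads and bilayers and hide dim fusion events.

Set the collar to 0.15 on the scale for your working temperature, if it has two. Then image 100 nm beads on the new glass in buffer, moving the collar in small steps and refocusing each time. Stop where the beads are brightest and defocus looks similar above and below. Recheck the TIRF angle and focus lock offset afterward.

If no setting gives sharp beads, clean the lens, apply fresh oil without bubbles, and check that the coverslip is flat and isn't two stuck together. If the collar is missing or runs out of travel, return to #1.5.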